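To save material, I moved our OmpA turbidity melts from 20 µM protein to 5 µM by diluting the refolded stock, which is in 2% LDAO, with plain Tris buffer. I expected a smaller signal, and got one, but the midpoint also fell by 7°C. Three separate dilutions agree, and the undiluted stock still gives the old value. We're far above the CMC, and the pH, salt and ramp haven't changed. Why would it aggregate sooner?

Most likely it's because you also diluted the LDAO, from 2% to 0.5%. An unchanged detergent to protein ratio doesn't make melts comparable. Lower protein concentration alone would usually delay aggregation, but for a β-barrel in LDAO, losing detergent can outweigh that benefit even far above the CMC. Spare micelles may keep partly unfolded proteins apart, though that mechanism is uncertain.

To confirm the cause for OmpA, run these side by side:

- Dilute to 5 µM with the full stock buffer, including 2% LDAO. Expect the midpoint to recover or exceed the old value, since there is less protein. That implicates the diluent and gives you the fix.
- Compare 5 µM protein in 0.5%, 1% and 2% LDAO in your Tris buffer. A rising midpoint identifies detergent as the cause.
- If the stock contains residual urea from refolding, restore that alone in another sample. Urea can keep unfolded OmpA soluble, and you would have diluted it fourfold too.

Then hold both concentrations fixed and remeasure any 20 µM references under the new conditions.

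If none restores the value, compare the raw curves and onset temperatures after subtracting matched blanks, since baseline drift or settling can distort the midpoint of a weak signal. Moving to 10 µM may be a workable compromise.

To see whether the barrel itself is less stable, heat aliquots across the transition and run SDS-PAGE without boiling. Folded full-length OmpA runs near 30 kDa and unfolded near 35 kDa, and this takes very little material.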